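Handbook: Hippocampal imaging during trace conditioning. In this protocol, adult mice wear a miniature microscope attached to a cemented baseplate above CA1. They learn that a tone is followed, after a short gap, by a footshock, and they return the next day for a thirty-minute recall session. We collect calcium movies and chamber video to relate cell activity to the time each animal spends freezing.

Confirm that freezing can be scored under the microscope before committing a cohort. Even adult males may lean head-mounted equipment on the floor or wall, making rest indistinguishable from freezing by software or by eye.

1. Weigh the microscope, baseplate, and cement together, and keep the assembly light, low, and centered. The neck carries all of it.
2. Film habituated, unconditioned mice for thirty minutes with and without the microscope, comparing travel, immobility, and leaning. Include a side camera, because leaning is easily missed from above. Evidence is sparse and concerns wireless transmitters, so our rig needs its own check.
3. If the microscope causes leaning or increases immobility beyond day-to-day differences, reduce or counterbalance the load and retest. Adjusting the threshold cannot separate states that look identical.
4. Once posture is normal, calibrate scoring and verify low baseline immobility that rises with the conditioned tone. Analyze doubtful bouts both ways to expose their influence.
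5. If leaning stays common, obtain freezing from a separate group without microscopes, and align calcium activity to tones. This gives up bout-level analysis but keeps the behavior interpretable.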